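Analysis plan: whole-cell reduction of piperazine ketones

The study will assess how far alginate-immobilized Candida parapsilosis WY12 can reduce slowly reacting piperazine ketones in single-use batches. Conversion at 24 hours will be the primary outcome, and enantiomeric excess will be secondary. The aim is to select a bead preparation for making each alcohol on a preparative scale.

Assessing only calcium beads would understate attainable conversion, since fresh zinc beads add approximately 10–30 percentage points on the slow piperazine ketones characterized so far. Easy model ketones conceal this gap and will not guide selection.

One slurry will therefore supply both calcium beads and beads cured for 12 hours in 2% zinc chloride. Each target will be run in triplicate at identical cell mass and pH, with sampling at 2, 4, 8 and 24 hours. We will select zinc wherever its advantage exceeds replicate scatter at equal enantiomeric excess, and retain calcium elsewhere.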